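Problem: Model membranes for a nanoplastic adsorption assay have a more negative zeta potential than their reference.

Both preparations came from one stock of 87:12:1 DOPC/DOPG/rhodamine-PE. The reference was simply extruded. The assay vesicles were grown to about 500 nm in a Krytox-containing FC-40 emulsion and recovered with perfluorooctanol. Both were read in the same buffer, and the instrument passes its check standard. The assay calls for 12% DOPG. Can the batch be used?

Only the assay vesicles have passed through fluorinated oil. Droplet fusion and release retain DOPC and rhodamine-PE about a third as well as DOPG, possibly because they escape into the oil. A 12% stock could therefore yield nearly 30% DOPG, making the surface more negative. Remaking the same recipe will repeat the shift, so hold the batch and reformulate.

1. Get fusion working before calibrating. Combine 5.4 mM lipid and 20 mM Mg²⁺ with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. Homogenize for three minutes at about 29,000 rpm, then release with perfluorooctanol.

2. Inspect the sizes. A peak under 200 nm suggests unfused vesicles, which will lack a soluble fluorescent marker added just before emulsification. Look for too little Krytox and Mg²⁺, or too much lipid for the droplet surface. At 13,000 rpm, use about 3 mM lipid.

3. Measure retention, which is the decisive step. Run a pilot product and its starting mix by LC-MS with internal standards. Divide each lipid's final standardized signal by its initial one, then divide by the DOPG value to obtain rᵢ.

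4. Convert target fractions tᵢ into starting fractions with xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional retentions of 1 for DOPG and one third for the others give 4.3% DOPG, 94.6% DOPC and 1.1% dye.

5. Bracket the estimate with, say, 3%, 4.5% and 7% DOPG. Watch the yield, since less DOPG can mean fewer vesicles.

6. Remeasure the finished composition, and compare zeta potential with extruded standards of known DOPG content in the same buffer. Zeta potential alone cannot settle the matter, because leftover Krytox or Mg²⁺ could shift it.

The one-third figure comes from a single formulation, and the correction is an untested extrapolation. Recalibrate whenever lipids, surfactants or droplet sizes change. If the assay needs exact composition more than large vesicles, use extrusion.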